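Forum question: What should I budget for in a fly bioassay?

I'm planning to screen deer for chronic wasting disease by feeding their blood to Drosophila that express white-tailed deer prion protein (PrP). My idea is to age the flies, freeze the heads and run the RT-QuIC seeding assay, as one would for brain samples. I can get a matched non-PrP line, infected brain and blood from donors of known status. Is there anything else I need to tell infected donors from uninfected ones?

Best answer: The important detail is that you are feeding blood. In these flies, infected deer blood accelerates climbing loss and death but leaves heads RT-QuIC negative, so your plan would miss infected donors. Budget for several weeks of watching live flies.

Use flies with neuronal PrP and the matched non-PrP line. Give both your samples, buffer, and known infected and uninfected blood, keeping anticoagulant, fraction and storage alike. Dilute whole blood or plasma 1:100 in buffered saline and put 250 microlitres on food containing third-instar larvae. Transfer emerging adults to clean food at 25 °C.

For each treatment, repeatedly test three groups of 15 mated females of the same age. Tap them down, wait a fixed time, and count those in fixed top and bottom zones. The score is (N + top − bottom)/(2N), with N being all the flies. Count deaths three times a week and compare survival by log-rank test.

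Before any unknowns, do this with coded control bloods and 1:100 infected brain, adding head RT-QuIC at 40 days. If infected blood harms only PrP flies and gives no seeding, proceed with climbing and survival. If it also seeds, test more donors before relying on heads. Stop and troubleshoot if it does neither, the brain fails, uninfected blood is harmful or non-PrP flies suffer.

There is no validated cutoff or error rate yet. I would first try one slope of score against age per vial, setting the cutoff from known donors and checking it on a separate blinded panel. A sample is presumptively positive when only PrP flies decline faster than with uninfected blood, and earlier death supports that. Write "not detected" for no effect, since early infection or few blood cells weakens the response.

When a controlled climbing defect comes with negative heads, keep the call and confirm it by immunohistochemistry on the donor's lymphoid tissue or brainstem.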